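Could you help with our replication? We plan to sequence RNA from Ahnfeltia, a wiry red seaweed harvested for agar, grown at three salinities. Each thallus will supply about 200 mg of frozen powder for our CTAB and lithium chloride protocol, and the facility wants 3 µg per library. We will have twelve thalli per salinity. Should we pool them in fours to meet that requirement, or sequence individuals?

Before pooling, ask whether the shortage would come from the seaweed or from a purification meant for more troublesome tissue. Every long incubation and precipitation is a chance to lose RNA. The price is worth paying when there is much interference to remove, but otherwise stopping degradation quickly probably matters more.

CTAB earns its place mainly in brown seaweeds, probably because of their phenolics and alginate. In Gelidium and Gracilaria relatives, quick guanidine lysis and a silica column recover about four times as much RNA or more, generally in better condition. Ahnfeltia belongs to a different red lineage, so I only suspect the same of it. If so, you would be reducing twelve independent replicates to three to cover an avoidable loss.

Its agar is no reason in itself to choose CTAB, so run both methods in triplicate on one batch of spare powder. For the columns, vortex each portion for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Spin at 15,000 g for five minutes, mix the supernatant with an equal volume of absolute ethanol, and load, wash and elute. If this reliably leaves 3 µg after DNase treatment, with a 28S/18S ratio of at least 1.0, sequence individuals.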